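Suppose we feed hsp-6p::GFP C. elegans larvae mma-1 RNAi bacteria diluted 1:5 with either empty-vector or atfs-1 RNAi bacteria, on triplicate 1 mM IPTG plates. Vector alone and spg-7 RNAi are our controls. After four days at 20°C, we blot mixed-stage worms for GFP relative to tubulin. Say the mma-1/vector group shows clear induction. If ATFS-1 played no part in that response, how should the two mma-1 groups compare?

The signal begins with mma-1 double-stranded RNA made in the bacteria. Both mixtures contain the same share of those bacteria and see the same IPTG, so, provided the cultures are mixed at matched densities, the worms eat about the same dose. The usual loss of potency from mixing two feeding strains is already built into the mma-1/vector group.

Once ingested, the RNA must be imported, diced and amplified, and here the excess atfs-1 RNA could compete for shared machinery. Empty vector controls for this imperfectly, since it makes only a short RNA with no worm target. Competition could weaken the knockdown somewhat, but to erase clear induction it would have to restore MMA-1 to nearly adequate levels. That is unlikely with a trigger that already works when diluted, is amplified within the worm and is eaten continuously for four days. A partial reduction is the more plausible worst case.

Loss of MMA-1 then impairs mitochondrial gene expression, and the resulting stress drives the hsp-6 promoter. Under the stated assumption, this step proceeds without ATFS-1. The GFP produced is stable and stays in the cytosol and nucleus, so defective mitochondrial import does not divert it, and whole-worm lysis recovers it equally from both groups.

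Finally, GFP is divided by tubulin from a mixed population. If losing ATFS-1 slowed the growth of stressed worms, a different mix of stages could shift that ratio. With the reporter induced across larval and adult stages, however, this should alter the size of the signal modestly and would not remove it.

The two mma-1 groups should therefore show broadly similar GFP/tubulin ratios, both clearly above vector alone. A fall to near baseline with atfs-1 RNAi would support a requirement for ATFS-1, which is the likely real outcome. Only a small decrease would be ambiguous enough to warrant comparing mma-1 mRNA between the groups.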